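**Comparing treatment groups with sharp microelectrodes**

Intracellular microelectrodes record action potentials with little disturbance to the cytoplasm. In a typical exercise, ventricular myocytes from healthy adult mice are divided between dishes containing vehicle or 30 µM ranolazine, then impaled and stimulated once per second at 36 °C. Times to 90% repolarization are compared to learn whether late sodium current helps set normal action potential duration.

This comparison needs a third group, treated with the more selective blocker eleclazine at 10 µM. Subtract the vehicle mean from each drug mean within each heart. Expect shorter action potentials with eleclazine, which points to a role for late current in healthy cells. Expect longer ones with ranolazine, although it also inhibits that current. The near absence of the potassium current IKr in mice removes only one off-target, and others presumably outweigh the sodium block. Base the conclusion on eleclazine, and pilot both treatments, because supporting data are sparse.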